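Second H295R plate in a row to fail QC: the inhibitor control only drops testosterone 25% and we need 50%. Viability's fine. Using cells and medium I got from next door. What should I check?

Check the borrowed medium first. H295R medium usually contains Nu-Serum, which includes testosterone, and ordinary serum can contribute steroids too. That background can make good inhibition look like 25%.

Assay complete medium that has never seen cells alongside your saved vehicle and inhibitor samples. If vehicle reads 100, inhibitor 75 and medium 60, for example, you are really inhibiting production by over 60%. Then work through these in order.

1. If the blank is high, ask next door exactly what they added. The usual recipe is DMEM/F12 with 2.5% Nu-Serum and 1% ITS+ Premix. Try a lower-background lot, or validate charcoal-stripped serum for the exposure. Only subtract background for QC if your protocol allows it.

2. If the blank is low but vehicle is barely above it, the cells are underproducing. Ask for their passage history, since steroid output drifts. OECD TG 456 calls for about four or five passages after thawing and no more than ten. Seed 200,000 to 300,000 cells in 1 mL per well of a 24-well plate, settle for 24 hours and expose for 48. Forskolin at 10 µM should raise testosterone at least 1.5-fold.

3. If production is good, suspect the inhibitor stock or dilution. Make fresh prochloraz and test 0.1, 1 and 3 µM in 0.1% DMSO. The 1 µM dose should at least halve testosterone.

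4. If fresh inhibitor also plateaus, check the immunoassay. These cells make abundant adrenal steroids that can cross-react, and prochloraz makes progesterone accumulate. Confirm that samples read mid-curve and dilute proportionally, then try ether extraction, another kit or LC-MS/MS on a few.

Before using more test compounds, run one QC plate with cell-free blanks, vehicle, forskolin, and old and fresh inhibitor in triplicate, in both borrowed and newly prepared medium. If both fail and the assay checks out, start again with authenticated, low-passage cells. Once it passes, reserve that serum lot.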